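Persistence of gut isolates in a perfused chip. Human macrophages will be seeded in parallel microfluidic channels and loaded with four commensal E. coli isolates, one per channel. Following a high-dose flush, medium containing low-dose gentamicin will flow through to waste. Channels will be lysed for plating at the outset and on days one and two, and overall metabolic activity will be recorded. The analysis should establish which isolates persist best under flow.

Collect and plate the outflow during roughly two hours of antibiotic-free perfusion before lysing each channel. Otherwise, bacteria that escape alive are poisoned and swept away, making their isolate seem efficiently destroyed. Channel-wide metabolism may look healthy all the while.

Flush the channel and tubing at least twice, plating the final flush as a background check. Pool the subsequent effluent with the fluid left in the channel, concentrate it if needed, and count colonies to obtain S. Count the lysate to obtain L.

Bacteria may divide in the collection tube. For every isolate, hold macrophage-free effluent under collection conditions and plate timed samples, then shorten collection if there is an increase. A flat optical density trace cannot exclude early growth.

Order isolates by L over the initial load, L0, and present S/(S+L) and (S+L)/L0 for both days. Withhold the label of poor survivor wherever release is high. Evidence on release comes from few isolates and may not transfer to flow, so image the channels to see whether whole infected cells are washing off.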